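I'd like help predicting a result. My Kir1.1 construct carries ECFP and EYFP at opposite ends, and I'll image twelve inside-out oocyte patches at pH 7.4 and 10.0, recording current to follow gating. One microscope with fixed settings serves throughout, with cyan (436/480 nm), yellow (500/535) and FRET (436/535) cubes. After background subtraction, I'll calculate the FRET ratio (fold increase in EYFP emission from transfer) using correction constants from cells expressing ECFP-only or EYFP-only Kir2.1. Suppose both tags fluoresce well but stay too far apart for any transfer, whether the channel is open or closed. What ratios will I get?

Your FRET cube will show a substantial signal even without transfer, because ECFP's emission tail reaches 535 nm and 436 nm light excites some EYFP directly. Could either survive the correction and pass for FRET? That would require the single-tag constants to be wrong for your patches. They depend on the fluorophores' spectra and your optics, however, and you are using the same fluorophores, cubes and settings throughout. Attaching the tags to Kir2.1 instead of Kir1.1 should make no appreciable difference, and with both tags bright, small background errors will count for little.

The calculation removes ECFP's contribution, estimated from the cyan image, then divides what remains by the direct EYFP emission predicted from the yellow image. With no transfer, the remainder is just that direct emission, so the numerator and denominator match. EYFP may brighten somewhat at pH 10.0, but this raises both in proportion and cancels.

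**You should get a FRET ratio of about 1.0 at both pH 7.4 and pH 10.0**, corresponding to zero transfer efficiency. The twelve patches will scatter a little above and below 1, and the paired difference between pH values should average about zero. The current will still report whatever gating occurs, but the ratio will stay flat as the channels open or close.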